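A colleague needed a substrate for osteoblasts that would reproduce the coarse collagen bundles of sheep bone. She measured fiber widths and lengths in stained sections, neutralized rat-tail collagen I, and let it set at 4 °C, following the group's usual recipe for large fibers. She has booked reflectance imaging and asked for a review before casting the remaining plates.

Cold casting will probably leave her fibers undersized. She should crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, roughly 200 mg/mL final, then gel it for an hour at 37 °C and rinse twice with PBS. This promotes long, thick bundles. Substituting heavier PEG at equal occupancy would shorten and thin them, perhaps through viscosity, while omitting PEG gives the finest mesh. Because support comes from a single laboratory, she should compare both preparations with her sections during the booked session.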